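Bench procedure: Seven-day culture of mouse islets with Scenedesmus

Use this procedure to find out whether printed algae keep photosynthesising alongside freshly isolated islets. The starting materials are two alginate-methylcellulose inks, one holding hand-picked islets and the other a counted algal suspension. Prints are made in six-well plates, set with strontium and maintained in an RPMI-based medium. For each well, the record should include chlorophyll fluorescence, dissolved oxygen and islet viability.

Step 4 matters most. Algae passed straight from crosslinker to culture medium can die within days while initially appearing healthy.

1. Make TRIS-phosphate medium (TP) with 0.75 g/L sodium nitrate instead of ammonium chloride, which harms mammalian cells.
2. Mix RPMI and TP 3:1, keeping serum, supplements and trace elements at full strength. Use 100 µg/mL ampicillin, because penicillin/streptomycin damages algae.
3. Print the algae around the islets with minimal contact, since touching may reduce algal survival. Crosslink in 70 mM SrCl₂ for ten minutes.
4. **Remove the bath and immediately immerse the entire print in TP for five minutes.** This keeps the algae alive, although the mechanism is unknown. Simply rinsing gives little protection.
5. Exchange the TP for the mixed medium. Incubate at 37 °C and 5% CO₂ under 590–660 nm light at about 100 µmol photons/m²/s, because continuous white light can kill most beta cells.
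6. Include unsoaked prints and algae kept in TP, as protection is established for just one strain. On days one, four and seven, check islet viability and calculate Y(II) = (Fm′ − F)/Fm′, where F is steady fluorescence under illumination and Fm′ is the saturating-pulse peak.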